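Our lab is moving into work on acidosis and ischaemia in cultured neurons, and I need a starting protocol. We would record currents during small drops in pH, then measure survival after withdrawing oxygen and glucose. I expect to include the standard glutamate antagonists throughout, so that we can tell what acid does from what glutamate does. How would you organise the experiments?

Build them around an ASIC1a control, because antagonists alone will not separate acid from glutamate. ASIC1a is opened by protons, but glutamate binds it and raises its open probability during mild acidosis. That continues with the conventional receptors blocked.

**Choose the drugs.** Order pure D-AP5 and begin at 50 µM. In transfected cells at pH 7.0, L-AP5 and DL-AP5 make ASIC1a currents larger, while D-AP5 leaves them alone. Bring in 10 µM NBQX and 10 µM LY341495 only where you need AMPA and metabotropic blockade. Neither potentiates the channel.

**Match the solutions.** Dissolve everything first, then adjust paired solutions to within 0.02 pH units.

**Record the currents.** Step from pH 7.4 to 7.0, and compare responses with and without glutamate in the same cell, with its conventional receptors blocked. Glutamate enlarges these currents in cortical neurons at room temperature. Keep the step mild, since it does not increase peaks below pH 6.5.

**Set up the injury.** Begin with 1 h of deprivation at pH 7.4 and at 7.0. Include antagonist-free wells at each, because the mixture is not a neutral background. In deprived mouse cortical cultures, D-AP5, NBQX and LY341495 together lift extracellular glutamate severalfold and, at pH 7.0, increase death through ASIC1a.

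**Add the decisive control.** Duplicate treated and untreated wells using Asic1a-knockout neurons or 100 ng/ml PcTX-1. Expect the knockout to be largely spared the mixture's extra harm, and the inhibitor to reduce injury.

**Read the outcome.** Use live/dead staining and LDH release, and assay glutamate in the medium. Why the mixture harms cells is unsettled, and that assay will not decide it, since a rise could precede death or result from it.

Make your first survival experiment the full eight-group comparison of pH, antagonists and ASIC1a status, and attribute to ASIC1a the injury that the knockout or inhibitor removes, without labelling it glutamate-independent.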